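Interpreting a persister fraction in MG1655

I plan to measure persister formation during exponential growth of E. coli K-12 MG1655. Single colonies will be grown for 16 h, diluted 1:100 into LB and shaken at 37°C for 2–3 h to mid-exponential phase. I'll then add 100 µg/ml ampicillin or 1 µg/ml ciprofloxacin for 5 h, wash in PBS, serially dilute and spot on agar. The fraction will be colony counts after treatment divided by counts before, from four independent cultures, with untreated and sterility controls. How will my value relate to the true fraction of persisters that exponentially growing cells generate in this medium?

Let's trace where the survivors come from. A 16 h culture is in stationary phase and rich in dormant or slow-waking cells. Diluting 1:100 carries them into our flask, and 2–3 h allows only roughly three to five doublings. Any that remain dormant can survive treatment and be counted as though exponential growth had produced them.

Is that enough to matter? As a rough illustration, if one inoculated cell in a thousand stays dormant and the population expands twentyfold, carryover alone gives a fraction of 5 × 10⁻⁵. That is comparable to typical measured fractions, so it could supply most of our signal. Untreated and sterility controls cannot reveal this, and all four cultures will share the bias.

We should therefore expect an overestimate, plausibly by orders of magnitude, whose size depends on inoculum age and dilution and differs between the drugs. Ciprofloxacin can also induce tolerance through the SOS response, so its survivors need not all predate treatment. To approach the true fraction, we should keep cultures exponential through repeated dilutions, or start far more dilute, and treat at the same density until survival stops falling with further passage. We should plate larger volumes, since spots may then yield no colonies.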